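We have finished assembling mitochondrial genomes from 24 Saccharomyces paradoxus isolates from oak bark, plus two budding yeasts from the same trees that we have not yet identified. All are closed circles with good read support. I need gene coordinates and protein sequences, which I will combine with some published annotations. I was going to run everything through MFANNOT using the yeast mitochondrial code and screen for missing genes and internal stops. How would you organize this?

Assemblies like yours come from genomes in which a few genes sit among long AT-rich spacers, so in-frame AUA codons often occur just upstream of genes by chance. Under table 3, MFANNOT accepts these as starts, although AUA initiation is not established in yeast mitochondrial genes. The false extensions stay in frame and would pass both your screens. They may span a few to a few dozen residues, but that is only an estimate from base composition.

The first and third steps below matter most.

1. Define all coordinates by running MFANNOT with `-g 4`. Tables 3 and 4 share stop codons and both read UGA as tryptophan, so this creates no premature stops.

2. Decide each translation code separately. S. paradoxus takes table 3. For the unidentified yeasts, use Codetta or conserved alignment positions, choosing table 3 if CUN means threonine and table 4 if it means leucine. Consider a custom table if CUN is reassigned but AUA remains isoleucine. Inference is weak for rare codons and can miss other reassignments.

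3. Extract and join the exons at the table 4 coordinates, then translate with the chosen code. For table 3 species, discard MFANNOT's proteins, which have leucine for threonine at CUN and isoleucine for methionine at AUA. Update the translation table in exported records. Any table 4 species can keep its proteins.

4. Bring the published annotations to the same standard before merging them.

5. Verify that core genes begin with AUG, and compare N-termini and lengths with curated homologs. An AUA-led overhang before the conserved methionine suggests a false start, unless direct evidence supports it. An additional table 3 run will show how far starts shift in your data.

6. Inspect truncations, readthroughs and introns, which switching tables will not repair. If either unknown is a Kazachstania or Magnusiomyces, be ready to annotate +1 frameshifts or bypassed elements, respectively, by hand.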